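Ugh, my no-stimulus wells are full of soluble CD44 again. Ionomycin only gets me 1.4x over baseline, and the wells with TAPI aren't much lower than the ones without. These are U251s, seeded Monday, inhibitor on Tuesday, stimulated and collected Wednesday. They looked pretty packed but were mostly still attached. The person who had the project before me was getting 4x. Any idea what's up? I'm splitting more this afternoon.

My bet is that you're collecting CD44 that built up before the stimulation. If the medium isn't changed on Wednesday, a short ionomycin response sits on top of a day or two of basal shedding, and TAPI can't remove what was released before it went in. If you already wash, crowding is the next suspect, since packed, lifting cells release CD44 on debris and vesicles that TAPI won't touch.

This afternoon, seed your usual density plus a half and a third of it, aiming for 70 to 80% confluence at assay. On the day, pretreat with 20 to 50 µM TAPI for 30 minutes, wash gently twice, and add warm serum-free medium containing calcium, with fresh TAPI or DMSO. Give 1 to 2 µM ionomycin for 30 to 60 minutes, then spin the supernatants before freezing. Take a time-zero sample and keep a few wells on your old routine.

If washing restores the response, it was carryover, and if only the sparser wells recover, it was density. If baseline drops but stimulation stays weak, try fresh ionomycin. If only the inhibition stays poor, use 3 µM GI254023X, since ionomycin mainly drives ADAM10. It's also worth checking your predecessor's notebook for a medium change that never made it into the protocol.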